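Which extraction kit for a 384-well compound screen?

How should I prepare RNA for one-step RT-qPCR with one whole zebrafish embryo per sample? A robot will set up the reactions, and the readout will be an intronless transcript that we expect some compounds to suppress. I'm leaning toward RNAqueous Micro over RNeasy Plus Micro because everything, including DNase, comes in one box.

Pick RNeasy Plus Micro. Genomic DNA amplifies just like your transcript and could mask suppression. From single embryos, the gDNA Eliminator column leaves very little, while RNAqueous remains contaminated despite its DNase. If you keep RNAqueous, add Heat&Run and expect some DNA to survive.

Also run 2 ng of RNA with the reverse transcriptase omitted, assaying elfa and loopern4. The latter is a multicopy repeat that catches traces an ordinary gene misses. Include water, and confirm that a genomic DNA control amplifies. Digest and retest any sample with an elfa signal or a strong repeat signal.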